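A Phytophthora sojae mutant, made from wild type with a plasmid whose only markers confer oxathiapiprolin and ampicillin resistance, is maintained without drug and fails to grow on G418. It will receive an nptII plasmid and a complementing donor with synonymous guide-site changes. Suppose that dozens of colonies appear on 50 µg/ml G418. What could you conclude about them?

Recutting by surviving Cas9 is the obvious worry, but the synonymous changes protect the donor. A subtler issue is that a previously transformed line is being trusted as sensitive. An activity that is merely suppressed can leak into a measurement, much as deliberate aiming probably persists when volunteers in reaching experiments are told to stop. In P. sojae, a partly silenced nptII gives many false positives, so reusing that marker requires complete loss of transcript and resistance, though not of the DNA.

Such leakage needs a resident copy, however, and this mutant never received one. Neither earlier marker protects against G418. The colonies are therefore probable new transformants, as they would be from wild type. Purify them through single zoospores and genotype them as usual, since only some will carry the replacement.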